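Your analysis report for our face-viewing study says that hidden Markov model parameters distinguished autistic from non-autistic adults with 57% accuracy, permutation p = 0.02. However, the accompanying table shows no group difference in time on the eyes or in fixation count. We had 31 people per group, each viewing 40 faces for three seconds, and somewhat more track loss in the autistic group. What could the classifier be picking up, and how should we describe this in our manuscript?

My first suspicion is the track loss. Gaps and noisy samples fragment fixations and inflate the spread of the model's states, so a classifier can separate groups on recording quality. It could also be finding real differences that your table misses, such as where within the eye region people look, or the order in which they visit features. Chance remains possible, especially if several models were tried. HMM fitting also starts from random values, and permutation holds the fits fixed, so significance may depend on the seed.

The quickest check is to run the same classifier on track loss, precision and calibration error alone. Similar accuracy would make quality a plausible explanation. Next, refit and retest under at least ten seeds chosen beforehand, checking that shuffled labels score near 50%. Then repeat with quality matched, for example by adding comparable gaps to the cleaner recordings. If the effect survives, compare state positions, spreads and transitions to see which carries it. Cross-validation and permutation must both operate on whole participants.

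For now, I'd write: "HMM parameters classified group membership slightly above chance (57%, permutation p = 0.02), with no significant group differences in time on the eyes or fixation count. Because track loss was greater in the autistic group, a contribution of data quality cannot be excluded."

Report every seed's accuracy and p-value, calling the result fragile if significance varies. Add confidence intervals and track loss by group, and label the analysis exploratory unless it was preregistered. Avoid any suggestion of a diagnostic marker, as 57% is equivalent to about 35 of 62 people correct, against 31 by guessing.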